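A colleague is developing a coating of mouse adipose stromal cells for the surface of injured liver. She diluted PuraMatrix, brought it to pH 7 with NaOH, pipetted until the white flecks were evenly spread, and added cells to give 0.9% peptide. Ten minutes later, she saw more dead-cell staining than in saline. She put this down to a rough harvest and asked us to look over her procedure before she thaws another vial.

The white flecks appeared before the cells went in, which means the base had already aggregated the peptide. Such aggregates are the suspected reason that neutralized PuraMatrix kills stromal cells, so a new vial is unlikely to help. Sonicating them is a poor remedy. Survival recovers, but on a beating heart the resulting material is largely lost within an hour.

She should omit the base and keep her concentration. For 100 µL, she can mix 36 µL of sonicated 2.5% stock with 14 µL of 36% sucrose, then gently add 50 µL of cells in Hanks' balanced salt solution just before dripping it on. The salt starts gradual gelation at pH 4–5.

Marrow and amnion stromal cells tolerate that acidity for an hour, but her cells and the liver need their own checks. She should stain for death at several peptide concentrations, against saline, at 10 and 60 minutes. After rejecting mixtures whose 20 µL drops run within five minutes on a vertical slide, she should confirm labeled cells on the liver an hour after closure.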